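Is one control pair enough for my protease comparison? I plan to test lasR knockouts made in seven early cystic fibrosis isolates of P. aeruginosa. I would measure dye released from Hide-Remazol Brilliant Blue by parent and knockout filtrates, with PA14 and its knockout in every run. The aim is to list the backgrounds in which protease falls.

No. Hide detects the loss in PA14 and some clinical backgrounds but misses it in others, so your control could work perfectly while your list comes out wrong. Nobody knows why. Casein and elastin each reveal the missed losses, and running both has not been shown to beat running one.

For casein, shake cultures in synthetic cystic fibrosis medium for 24 hours at 37°C. Dilute the filtrates with medium to equalize for harvest OD600, and thaw aliquots only once. Put 30 µL on a 6 mm paper disk on skim milk agar, incubate for 16 hours at 37°C, and subtract 6 mm from the clearing diameter. Include filtrate heated at 95°C for 10 minutes as an inactive control, and wild-type dilutions to confirm that less activity gives a smaller zone.

If you want to keep hide, run the same filtrates on it. Where it also shows the loss, it is adequate for that background under those conditions. Build your list from the milk agar comparison of each knockout with its own parent.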